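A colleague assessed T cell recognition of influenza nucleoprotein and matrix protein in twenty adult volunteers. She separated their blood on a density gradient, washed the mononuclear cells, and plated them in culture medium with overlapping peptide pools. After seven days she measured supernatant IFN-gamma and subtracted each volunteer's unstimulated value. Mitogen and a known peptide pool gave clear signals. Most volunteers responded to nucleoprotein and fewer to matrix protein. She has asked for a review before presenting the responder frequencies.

Her approach is sound, and she can present the frequencies as calculated. A week of culture with peptides does deserve a second look when the cells are in diluted whole blood. There, pools that work overnight can produce little or no IFN-gamma, probably because blood proteases destroy them, and recombinant protein is the better choice.

Her cultures, however, contained isolated, washed mononuclear cells. Peptides appear to remain useful for a week in that setting, so she has no reason to order proteins or repeat the work. Both candidates were also supplied in the same format, which makes the comparison fair.

The evidence on culture format is sparse, particularly for isolated cells, and laboratories do not all agree. The practical check is a known antigen in the same form as the candidates, since mitogen says nothing about antigen survival. Her control pool provides that check, and it worked. She should apply her usual positivity threshold and report that matrix protein was recognized by fewer of these volunteers under these conditions.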